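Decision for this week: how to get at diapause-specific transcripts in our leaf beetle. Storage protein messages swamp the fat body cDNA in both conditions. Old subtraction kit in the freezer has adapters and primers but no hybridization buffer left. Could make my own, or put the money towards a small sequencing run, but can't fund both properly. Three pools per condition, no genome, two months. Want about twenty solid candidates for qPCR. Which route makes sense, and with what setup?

Put the money into sequencing. Three pools per condition give you replicated evidence for choosing twenty candidates, and you don't need a genome. Homemade hybridization buffer is easy enough, but you would still be relying on old adapters, screening clones and paying for Sanger reads, all for an unreplicated list.

Submit six separately barcoded, stranded poly(A) libraries for paired-end 150 base reads, aiming for 30 to 40 million pairs each. Even if storage proteins take 80 percent, that leaves 6 to 8 million per pool, enough for strong differences in moderately expressed genes. Send about 1 µg of DNase-treated RNA per pool, keeping some back for qPCR. Warn the facility that many insects' 28S rRNA splits on heating, so good RNA can score as degraded. If the quote is too high, reduce depth to about 20 million pairs before dropping any replicates.

Assemble all six together in Trinity with read normalization, then quantify the original reads with Salmon and test at gene level in DESeq2. Avoid comparing raw TPMs, since a shift in storage messages distorts everything else. Shortlist about thirty genes with an adjusted P below 0.05, at least a fourfold change, and decent counts in all three diapause pools. Annotate them against Colorado potato beetle and Tribolium proteins, favoring those nearly absent outside diapause.

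Get a turnaround of four weeks or less in writing, which leaves two for analysis and two for qPCR. While waiting, collect independent beetles for validation, matched for sex and age as closely as possible, and arrange computing access. Pick two or three stable reference genes from your data, since actin may change in diapause.

I'd only use the kit if nobody can deliver reads in time. In that case, subtract in both directions, add extra storage protein cDNA to the driver, and test your buffer on a spiked control first. If you lengthen the first hybridization well beyond 8 hours to suppress the storage messages further, raise polyethylene glycol from 5% to about 15% for the second, or the few remaining single strands may anneal too slowly to give a library.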